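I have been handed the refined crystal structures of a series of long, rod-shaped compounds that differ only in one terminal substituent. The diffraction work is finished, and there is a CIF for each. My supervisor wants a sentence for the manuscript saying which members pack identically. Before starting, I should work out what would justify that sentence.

My instinct is to accept a 3-D match from XPac, but that can arise from alternate molecules alone, leaving half the crystal unmatched. Mercury's default overlay won't settle it either. With rods, all 15 molecules may sit in one double layer that stacks differently in the two crystals. So for each pair I'll check that the XPac construct includes every molecule, then overlay 20 to 30 in Mercury, making sure they reach beyond a double layer. I'll write "isostructural" only where nothing is skipped and the whole cluster matches.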